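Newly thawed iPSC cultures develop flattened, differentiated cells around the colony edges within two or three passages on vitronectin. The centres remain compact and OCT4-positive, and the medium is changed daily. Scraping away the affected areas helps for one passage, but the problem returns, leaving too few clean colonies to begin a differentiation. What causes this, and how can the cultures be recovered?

Most likely, colonies are growing too large between splits, and differentiated cells carry over. Pick 10 to 20 compact centres onto fresh vitronectin, with 10 µM Y-27632 for 24 hours only. Then check these in order:

1. If edges deteriorate late, split every four days at about 1:6. Use 0.5 mM EDTA for three to five minutes and rinse off clumps gently, leaving flat cells attached.
2. If small colonies differentiate too, suspect degraded FGF2. Use medium under two weeks old, warmed only to room temperature.
3. If attachment is patchy, recoat at 0.5 to 1 µg/cm² without letting wells dry.

Run a Matrigel or laminin-521 well alongside, since some lines recover better there. Differentiate after two clean passages. If problems persist, thaw an earlier vial and check mycoplasma and karyotype.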